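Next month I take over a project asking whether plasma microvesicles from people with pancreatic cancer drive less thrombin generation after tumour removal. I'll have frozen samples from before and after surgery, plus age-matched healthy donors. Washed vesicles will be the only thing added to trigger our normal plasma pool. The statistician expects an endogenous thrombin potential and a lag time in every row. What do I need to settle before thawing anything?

Each curve comes from a small trigger working against the pool's inhibitors. Thrombin rises, then falls, and I only get an area if it returns to baseline. With vesicles as weak as a healthy donor's, the pool's tissue factor pathway inhibitor (TFPI) damps things enough that most curves are still unfinished at 90 minutes, and long lags scatter. That holds even without corn trypsin inhibitor (CTI). If surgery weakens the vesicles, I could lose precisely the patients who changed most.

So the pool gets inhibitory anti-TFPI antibody before it meets any vesicles. For one C-terminal antibody, 100 µg/mL for 15 minutes at 37°C works. The pool must also be CTI-free, or the curves will stay incomplete despite blockade. Calibrator wells need the same treated plasma. I'll resist topping up with phospholipid, since that flattens differences between groups.

I can't assume our pool stays quiet after treatment. My first plate will hold a vesicle-free blank in treated plasma and the weakest sample I have. If the blank stays level and the sample completes its curve, I'll thaw the surgical pairs.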